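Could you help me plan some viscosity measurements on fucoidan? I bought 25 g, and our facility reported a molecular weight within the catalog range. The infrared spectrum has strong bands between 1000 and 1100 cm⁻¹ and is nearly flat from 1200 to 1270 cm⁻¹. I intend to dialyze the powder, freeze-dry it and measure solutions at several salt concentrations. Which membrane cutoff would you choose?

That flat stretch is where sulfate should absorb, at about 1210–1260 cm⁻¹, and its absence warns that you may have no fucoidan. Even mannitol gives the strong bands you describe, and a powder without fucoidan can return a respectable molecular weight. Dialysis cannot recover a polymer that was never there, so test the untreated powder before choosing a membrane.

First, heat 10 mg in 2 M trifluoroacetic acid for two hours at 120 °C. Dry, redissolve and filter it, then run anion-exchange chromatography with pulsed amperometric detection against fucose, glucose, mannitol and uronic acids. Include unhydrolyzed material to see free sugars. You want fucose to be a major component per gram of powder.

Next, order carbon and sulfur analysis. Sulfates per sugar are roughly 2.25 × (%S/%C), if residues have six carbons and all sulfur is bound sulfate. There is no validated cutoff, so submit a verified fucoidan for comparison.

Proceed only if sugars, sulfur and a repeat spectrum all support fucoidan. If fucose or sulfate is absent, buy another lot and check that too.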